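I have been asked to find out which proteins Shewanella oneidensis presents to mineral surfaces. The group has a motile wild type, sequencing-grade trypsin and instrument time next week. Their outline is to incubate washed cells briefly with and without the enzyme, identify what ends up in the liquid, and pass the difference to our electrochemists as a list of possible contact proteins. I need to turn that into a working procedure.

The weak point is taking the difference as the answer. That only removes secreted proteins if they turn up in both tubes. Washed cells may give almost none in buffer alone, whereas trypsin can alter their release or recovery. I could end up handing over a soluble protein such as FlgM as a mineral contact. The evidence is slim and comes from Salmonella, so I will watch known exported proteins to see whether Shewanella behaves similarly.

I will start with washed, mid-log cells in PBS and 2 µg/mL trypsin for 15 minutes at 37°C, with a matched enzyme-free tube. That is warm for this organism, so I may need to lower the temperature in both. After removing the cells, I will digest both supernatants with fresh trypsin for about 20 hours. Absence from the control is then unlikely to reflect incomplete digestion.

The decisive step comes before any comparison. I will label each identification as surface-anchored, secreted or cytoplasmic. Anchored proteins, such as the outer membrane cytochromes, can go forward as candidates. Secreted proteins seen only with enzyme go into a separate table headed "protease-dependent recovery". I will not infer surface location, new synthesis or zero secretion in the control from that pattern.

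Next I will assess lysis in each treatment from ribosomal proteins and elongation factor Tu, and see whether the secreted hits follow them. If they do, leakage is a likely contributor.

Should the mechanism matter, I have three unproven but reasonable checks. Intact protein spiked into a control before cell removal would reveal handling losses. Inactivated trypsin would show whether cleavage is needed. Immunoblots of pellets and supernatants would follow release.

Finally, I will tell the electrochemists that missing peptides do not mean a region is buried, because an exposed fold may resist cutting.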